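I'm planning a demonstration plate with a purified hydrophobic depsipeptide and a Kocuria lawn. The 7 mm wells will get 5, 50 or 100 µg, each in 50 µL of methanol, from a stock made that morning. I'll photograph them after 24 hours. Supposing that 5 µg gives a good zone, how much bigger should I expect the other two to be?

Deterioration in storage is the usual worry, but a fresh stock takes care of that. I'd look instead at your twentyfold extrapolation with something that dissolves badly in water. Raising the load of such a substance can lower what it delivers. Slowly disintegrating gel films packed with a poorly soluble drug can release less than lightly loaded ones, probably because it precipitates within them.

Your upper wells, at 1 and 2 mg/mL, are the heavily packed films. They may give smaller zones, and you might mistake that for a pipetting error.

Don't count even on a plateau. With a peptide of this kind, inhibition can be greatest near 5 µg and absent at 50 µg. Why is unknown, and I can't promise that yours will do it. Run a pilot at 0.05, 0.5, 5, 50 and 100 µg, keeping the volume fixed. Add twofold steps to find where inhibition starts and stops, and choose your demonstration doses from the rising stretch.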